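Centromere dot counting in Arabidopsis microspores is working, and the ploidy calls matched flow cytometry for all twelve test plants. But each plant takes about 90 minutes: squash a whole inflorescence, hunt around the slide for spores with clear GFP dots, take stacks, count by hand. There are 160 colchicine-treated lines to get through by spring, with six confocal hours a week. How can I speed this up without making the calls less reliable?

I'd cut the hunting first by dissecting staged buds. Open a size series from one plant, find the bud length giving late uninucleate microspores (enlarged, vacuolate, one nucleus) with clear dots, then mount anthers from just two or three such buds per plant. Younger spores can lack reporter signal and carry an autofluorescent dot that mimics a centromere. This may not hold in every line, so check the window once against nontransgenic buds.

Prepare slides just before your booking, save several dense fields, and run cropped stacks at about 0.5 µm steps. Count offline with Fiji's 3D Objects Counter, checking it against your twelve validated plants. Score about 20 clear spores each, adding more when counts are mixed. At 15 minutes per plant, you need about seven weeks of bookings.

If the cytometer is readily available, screen by flow first and image only candidates or ambiguous lines. Either way, if these are the treated plants themselves, sample and tag the branch you'll collect seed from, because colchicine often produces chimeras.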